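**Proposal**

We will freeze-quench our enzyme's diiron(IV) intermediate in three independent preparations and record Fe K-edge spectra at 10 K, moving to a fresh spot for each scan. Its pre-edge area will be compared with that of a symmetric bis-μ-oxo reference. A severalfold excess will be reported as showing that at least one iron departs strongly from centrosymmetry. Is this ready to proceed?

**Review**

A structural claim drawn from a lone number made me pause, because different species can hide behind one value. Free plasmid and lipid particles, for instance, can share an electrophoretic peak, so that loose DNA passes for encapsulated. The equivalent overlap may well occur here: a closed core with skewed bridges can have about four times the symmetric core's calculated area, rivalling an open core with terminal Fe=O. Choosing between them takes an Fe–Fe distance and Mössbauer evidence.

That overlap causes an error only if the conclusion differs between the candidates. Yours concerns departure from centrosymmetry, which both possess and which is the reason both are intense. Your statement would hold either way.

Proceed as written. Normalise and fit sample and reference identically, and report a severalfold excess in the words you propose.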